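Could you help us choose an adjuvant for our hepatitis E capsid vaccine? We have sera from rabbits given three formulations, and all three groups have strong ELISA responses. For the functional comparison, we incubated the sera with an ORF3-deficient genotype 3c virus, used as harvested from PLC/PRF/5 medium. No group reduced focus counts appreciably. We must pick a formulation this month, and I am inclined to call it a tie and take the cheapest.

Postpone the choice, because a membrane around your virus could be concealing real differences. Losing ORF3 does not stop PLC/PRF/5 cells from exporting enveloped particles, so your stock needs the same detergent step as wild type.

First, incubate it with 1% sodium deoxycholate for 2 hours at 37°C and ultrafilter at 50 kDa, saving the retentate. Next, exclude carryover toxicity, retitrate, and confirm that a known positive serum neutralizes it better than mock-treated virus. Finally, compare the formulations by their new 50% titers, remembering that protection against circulating enveloped virus requires separate evidence.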